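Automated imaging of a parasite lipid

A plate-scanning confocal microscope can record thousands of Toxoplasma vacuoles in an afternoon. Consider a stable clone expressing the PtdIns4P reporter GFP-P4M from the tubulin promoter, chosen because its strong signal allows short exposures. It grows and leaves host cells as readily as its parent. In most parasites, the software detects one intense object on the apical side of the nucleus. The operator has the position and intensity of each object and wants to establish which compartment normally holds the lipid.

The usual approach is to name the object from its position and accept normal growth as proof that the reporter is harmless. However, abundant P4M can create this apparent Golgi, which is usually a cluster of undersized vesicles carrying dense granule cargo. Growth and egress carry on regardless, and scanning more wells only measures the artefact more precisely.

The decisive test is whether the cargo looks the same without the reporter.

1. Give separate wells to the probe-free parent, the P4M clone, parasites expressing non-binding P4M K568A, and parasites expressing the weak binder GOLPH3. Avoid tandem binding domains.
2. Stain for the granule protein GRA3 and the trans-Golgi marker TgSORTLR. Acquire all wells with the same settings.
3. Using only the GRA3 channel, classify granules as dispersed, clustered or absent. Score at least 50 vacuoles per line in each of three replicates. Clusters that are common with P4M but rare in the parent and mutant are probe-induced. Loss of the mutant's green spot settles nothing, since it would miss native and induced pools alike.
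4. Bin parasites by total reporter fluorescence, and keep only bins whose granules match the parent. Include GOLPH3 in this check, because very high levels occasionally cause clusters.
5. Check what each signal overlaps. An induced spot follows GRA3 closely and TgSORTLR poorly.
6. Record division stage. P4M moves to the Golgi as division starts while the cargo cluster remains, so Golgi labelling alone does not clear a cell.

Build the map from the retained bins, where a stack beside the nucleus and small apical puncta are expected. These support Golgi and post-Golgi pools without establishing their relative sizes. Report the cluster separately as probe-induced. It probably forms because the probe ties up lipid needed for granule maturation, although that mechanism remains an inference.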